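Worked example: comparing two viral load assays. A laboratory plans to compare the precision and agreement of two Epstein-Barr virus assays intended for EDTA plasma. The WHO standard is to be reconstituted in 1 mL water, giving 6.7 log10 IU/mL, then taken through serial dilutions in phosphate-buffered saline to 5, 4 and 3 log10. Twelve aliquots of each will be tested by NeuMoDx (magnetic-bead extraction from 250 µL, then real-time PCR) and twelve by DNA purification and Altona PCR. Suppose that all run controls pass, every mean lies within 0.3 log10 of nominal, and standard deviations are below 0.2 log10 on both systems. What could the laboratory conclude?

The standard is diluted in saline, although both assays are intended for plasma, whose proteins, EDTA and inhibitors could in principle affect DNA recovery or amplification. For that to change the comparison, the diluent's effect would have to survive extraction and shift one system appreciably more than the other.

There is little reason to expect this. Both methods lyse the sample, bind its DNA and wash away protein, salts and EDTA before PCR, so the polymerase meets much the same eluate whichever diluent was used. Both also receive identical material. Had saline caused substantial DNA loss, for example to tube walls, the means would have fallen below nominal, especially at 3 log10. They stayed close at all three levels.

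The laboratory can therefore conclude that both assays measure the WHO standard accurately and precisely from 1,000 to 100,000 IU/mL. Each mean is within about twofold of its target, and the standard deviations correspond to less than about 1.6-fold scatter. With twelve replicates, each mean has a 95% confidence interval no wider than roughly ±0.13 log10.

Agreement should be reported as the observed difference between systems at each level. That difference cannot exceed 0.6 log10 on these figures, and it will be estimated to within roughly ±0.17 log10. As an analytical comparison on reference material, the experiment shows good precision and broadly comparable quantification across the tested range.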